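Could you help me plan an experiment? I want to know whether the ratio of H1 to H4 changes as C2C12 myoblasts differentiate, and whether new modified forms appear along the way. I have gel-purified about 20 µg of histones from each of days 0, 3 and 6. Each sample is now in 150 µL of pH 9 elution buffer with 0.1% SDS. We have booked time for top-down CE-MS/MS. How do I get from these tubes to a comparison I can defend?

Remove the SDS by precipitating with about 25% trichloroacetic acid (TCA), because both answers depend on the cleanup. Routine acetone precipitation from basic eluate can erase the H1 signal, ruining your ratio, and add +98 Da satellites that you might report as new modifications. Chilling or hurrying cannot be trusted to prevent that.

Mix 50 µL of 100% (w/v) TCA dropwise into each tube. After 30 minutes on ice, pellet at 10,000 × g for 10 minutes. Give the acidic pellet two 500 µL ice-cold acetone washes, each spun at 16,000 × g for 5 minutes. Keep all spins at 4 °C. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, vacuum-dry, and finish in 50 mM ammonium acetate, pH 9.

This workflow is only lightly validated, so rehearse with a five-histone standard, checking its spectra for retained H1 and new satellites. Measure each band in input, eluate and final sample. Up to about half may be lost overall, and TCA favors H1 over H4, so divide each family's amount by its own recovery before calculating ratios.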